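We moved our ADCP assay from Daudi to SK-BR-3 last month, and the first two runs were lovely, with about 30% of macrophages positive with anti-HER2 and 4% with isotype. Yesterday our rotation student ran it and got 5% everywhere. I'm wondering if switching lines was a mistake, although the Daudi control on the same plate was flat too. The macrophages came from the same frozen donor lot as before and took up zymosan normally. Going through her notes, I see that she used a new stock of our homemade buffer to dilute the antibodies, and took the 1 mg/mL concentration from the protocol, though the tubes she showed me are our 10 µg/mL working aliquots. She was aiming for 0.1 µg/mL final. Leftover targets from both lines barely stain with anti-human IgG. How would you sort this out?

The antibodies were almost certainly 100-fold too dilute. Treating a 10 µg/mL aliquot as 1 mg/mL gives 1 ng/mL final instead of 0.1 µg/mL, which would explain the weak anti-IgG staining and both lines going flat. Switching to SK-BR-3 wasn't a mistake, given your two good runs, and the zymosan result suggests the macrophages are healthy.

Go through her pipetting volumes together to confirm it. A 1:10,000 overall dilution from those tubes settles the matter, since they needed only 1:100.

The new buffer is a distant second possibility, and you can check it without using macrophages. Stain fresh targets with antibody at a true 0.1 µg/mL in both the new buffer and commercial PBS with BSA, alongside her original dilution, then detect with anti-human IgG. If both correct dilutions stain well, it was just the arithmetic. If only the new buffer fails, remake it, checking pH, salt and carrier protein. If neither works, try a fresh antibody aliquot and verify the secondary.

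Then repeat the ADCP at 0.001, 0.01, 0.1 and 1 µg/mL with isotype and Daudi controls. I'd expect roughly your previous 30% at the usual dose. Put the concentration prominently on the working tubes and add their dilution volumes to the protocol, since the mismatch would catch anyone new.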